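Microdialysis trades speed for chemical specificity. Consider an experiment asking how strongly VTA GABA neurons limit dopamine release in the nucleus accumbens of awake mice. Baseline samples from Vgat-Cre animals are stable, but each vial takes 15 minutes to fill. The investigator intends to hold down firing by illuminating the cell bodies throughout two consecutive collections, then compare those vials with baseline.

The opsin must work for as long as the vials are filling. Choose eNpHR3.0 with about 10 mW of continuous light, which can suppress these cells for 30 minutes. Despite its large photocurrents, eArch3.0 may lose effect within one minute, leaving most of the dialysate to reflect weak inhibition. Brief test pulses cannot reveal this failure.

Because support is limited and laboratories report mixed outcomes, verify persistence with an optrode. Plot 100 × light-on firing / light-off firing across the whole exposure, matching behavioral state. A climb toward 100% signals escape.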